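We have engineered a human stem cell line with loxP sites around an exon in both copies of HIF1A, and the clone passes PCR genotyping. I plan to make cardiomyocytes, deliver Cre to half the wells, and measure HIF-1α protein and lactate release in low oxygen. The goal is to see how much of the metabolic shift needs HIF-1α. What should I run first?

First expose Cre-free floxed cells and unedited parental cells to hypoxia together, confirming low oxygen independently. Blot HIF-1α, correct for background and loading, and divide the floxed signal by the parental signal. Also sequence the insertion junctions. Insertions can disable a gene despite correct genotyping: mouse Atf4 MGI:4360510 is reportedly null without Cre because its cassette disrupts the first splice donor. Such damage would erase your Cre effect. Proceed if the ratio approaches one, keep parental controls throughout if it is intermediate, and redesign the allele if it approaches zero.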